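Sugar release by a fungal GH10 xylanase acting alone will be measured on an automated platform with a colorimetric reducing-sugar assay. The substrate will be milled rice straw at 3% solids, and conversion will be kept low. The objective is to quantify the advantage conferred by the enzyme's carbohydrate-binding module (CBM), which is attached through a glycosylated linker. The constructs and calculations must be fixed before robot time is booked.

The customary design would compare the full enzyme with a variant missing only the CBM. On straw, however, that variant can perform worse than the bare catalytic domain, even without cellulases, which enlarges the apparent advantage. Because this finding is inconsistent across laboratories, the run will test for it directly.

We will prepare the full enzyme, the domain with linker and the bare domain in a single host. Incubations will be held well below the lowest measured melting temperature. Each protein will receive a replicated molar dilution series on straw, since the penalty does not appear on isolated xylan.

For several reducing-sugar targets, we will interpolate the required dose D and its uncertainty. D(bare)/D(full) will express the net advantage of CBM and linker together. D(with linker)/D(bare) will express the apparent effect of the residual linker. Their product equals the customary estimate, and none of these will be presented as the CBM's isolated contribution.

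Either truncation will serve as the reference if their doses coincide within error. Otherwise, we will report against both.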